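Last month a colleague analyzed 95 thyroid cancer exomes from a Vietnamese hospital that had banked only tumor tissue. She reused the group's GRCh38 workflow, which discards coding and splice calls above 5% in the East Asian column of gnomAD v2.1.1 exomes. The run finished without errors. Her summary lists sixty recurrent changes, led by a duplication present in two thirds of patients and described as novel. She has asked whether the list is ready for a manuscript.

Most people would first tighten the cutoff to 1% and see whether the list holds. That does nothing to an allele with no database entry, which passes at every threshold. Older releases can lack alleles that most people carry, so the novel duplication could be an ordinary polymorphism.

The essential revision is to update the annotation. She should normalize her variants, add current ancestry-matched frequencies and preserve the difference between a blank and a zero. With v4.0 exomes in place of v2.1.1, something like a quarter more variants may go. This size is not well established across populations, builds or quality filters, so she should measure it on her unchanged calls as 100 × (new removed − old removed) / old removed. Tabulating the extra removals by variant type, and as formerly absent or formerly under the threshold, will show where the old file fell short.

Next, she should reject calls exceeding 5% in at least one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a Vietnamese panel. The supplementary sources will probably add less than the upgrade, and the national panel cannot stand alone. If the duplication survives, it and the other finalists should be checked in a second regional collection.

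The rejected calls also deserve attention, since they are not all necessarily inherited. Those common in gnomAD exomes but not genomes need their quality flags and allele numbers examined for signs of artifacts. If Vietnamese normal exomes are available, she should put them through the same workflow and compare classifications. Where missing a true mutation would be costly, she should review removals individually.

Finally, she should mark a candidate as possibly germline whenever more than half its carriers have a variant allele fraction between 40% and 60%. A substantial share may earn that mark. The manuscript must state that somatic status is unconfirmed without matched normals.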